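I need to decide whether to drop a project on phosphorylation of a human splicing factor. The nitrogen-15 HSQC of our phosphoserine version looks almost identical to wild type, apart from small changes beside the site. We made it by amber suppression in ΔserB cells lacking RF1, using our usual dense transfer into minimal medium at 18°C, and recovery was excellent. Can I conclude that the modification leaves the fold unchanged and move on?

Remake the sample at low density, in complete labelled medium and at 37°C, before deciding. Your present spectrum may mainly describe a point mutant. When RF1 is absent, near-cognate suppression keeps output high, and your protocol can leave up to nine tenths of the chains without phosphoserine.

Grow fresh cotransformants overnight in glucose-rich, non-inducing medium, then dilute a hundredfold into the complete medium. Use it as the entire growth medium and leave out any pelleting before induction. Start expression with 1 mM IPTG at OD600 0.6–0.8. Settle harvest time and solubility in an isotope-free pilot spanning 25–37°C, since these conditions are supported by just one reporter site.

Put old, new and wild-type proteins on one Phos-tag gel and express each shifted band as a share of shifted plus unshifted signal. Use mass spectrometry to confirm phosphate and look for replacements such as glutamine. A good preparation may still contain 10–20% unmodified material, which ion exchange may remove.

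An unchanged HSQC supports your conclusion only once the sample is demonstrably mostly phosphorylated.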